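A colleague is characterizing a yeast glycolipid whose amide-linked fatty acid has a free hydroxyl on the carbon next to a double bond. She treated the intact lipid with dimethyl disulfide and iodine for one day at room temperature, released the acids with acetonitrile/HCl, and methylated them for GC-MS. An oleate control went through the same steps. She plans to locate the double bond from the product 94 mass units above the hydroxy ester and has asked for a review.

The hydrolysis step undermines this plan. A free allylic alcohol does give mainly the bis(methylthio) adduct in one day, but acetonitrile/HCl destroys it. Expect somewhat over half of the resulting mixture to be allylic mono(methylthio) compounds, with roughly a tenth each of tris compounds and dienes. These estimates are thinly supported, so she should check her own peak areas. The oleate control cannot reveal the loss, because adducts of isolated double bonds survive.

She should search 30 units above the hydroxy methyl ester and examine successive scans for two overlapping thioethers. Subtracting 86 from each diagnostic fragment gives the masses of the chains on either side of the three-carbon allylic unit.

To orient that unit, she should hydrogenate fresh lipid over Adams' catalyst, and only then hydrolyze, acetylate and methylate it. Alpha cleavage identifies the oxygenated carbon, leaving the other two as the original double bond.

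Protecting the hydroxyl by acetylation would not help. Allylic acetates give mainly the same thioether pair, with tris products still minor after four days.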